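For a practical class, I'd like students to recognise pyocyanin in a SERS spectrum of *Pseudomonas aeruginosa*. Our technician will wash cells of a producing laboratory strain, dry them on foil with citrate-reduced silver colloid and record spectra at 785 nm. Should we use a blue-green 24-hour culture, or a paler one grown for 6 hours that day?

Colour describes the liquid that you will throw away, while the measurement comes from cells stressed by drying. Injured cells can shed what they currently contain, which may bear little relation to what has collected around them. Choosing the darker flask could leave your class with no pigment bands to find.

Try the 6-hour culture. Drying apparently releases pyocyanin from washed cells, and in one laboratory strain it dominates in late exponential phase but is negligible at 24 hours. Since strains differ, rehearse first. Inoculate at optical density 0.15, harvest at 3, 6 and 24 hours, adjust each to 0.3, and dry for 90–180 minutes. Check triplicates from three days against pyocyanin and nucleobase standards, and teach with the harvest that reliably matches the pigment.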